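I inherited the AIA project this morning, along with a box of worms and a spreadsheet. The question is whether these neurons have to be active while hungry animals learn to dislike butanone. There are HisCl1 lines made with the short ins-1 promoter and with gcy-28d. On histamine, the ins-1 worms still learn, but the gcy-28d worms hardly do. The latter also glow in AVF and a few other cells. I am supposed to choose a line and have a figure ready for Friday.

Results like these come about because histamine inhibits every cell carrying enough channel, and behavior reflects whatever circuitry remains. If other neurons can cover for AIA, a narrow line learns, while a line that also silences those neurons fails. Were I to plot only ins-1, I might wrongly dismiss AIA.

So I'm keeping gcy-28d. What I most need to know is whether giving it back a working AIA brings learning back. I'll inject sense and antisense HisCl1 plasmids at equal concentrations under the long ins-1 promoter, with an unc-4 version to spare AVF for comparison.

Each strain gets 90 foodless minutes with or without 1 mM butanone, with or without 10 mM histamine, then three washes and drug-free assay plates. I'll test the ANOVA interaction and check that baseline learning and attraction hold.

The RNA could travel, so I'll also target GFP and see which cells go dark. ASI will be hard to judge.

Recovery would place AIA in the responsible circuit, although short ins-1 might simply silence less strongly. Friday's figure will show both lines, marked provisional.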